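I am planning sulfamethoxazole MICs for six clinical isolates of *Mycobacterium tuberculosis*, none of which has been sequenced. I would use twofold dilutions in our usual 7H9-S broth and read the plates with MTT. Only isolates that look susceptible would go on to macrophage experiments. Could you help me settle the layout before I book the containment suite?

Give each isolate three dilution series: plain broth, broth with 0.3 mM vitamin B12, and broth with that B12 plus 1 mM methionine. Treat a strain with intact MetH, the B12-dependent methionine synthase, identically.

You don't know whether MetH works in your isolates. Where it is defective, B12 sharply increases sulfamethoxazole susceptibility, so plain broth could make you drop an isolate that is vulnerable inside macrophages.

Seed 10,000 cells per well and read after seven days at 37°C. Score a series only if its drug-free wells grow, since B12 itself may suppress growth. The methionine series measures how much of any shift is reversible, with complete rescue suggesting methionine limitation.

Wherever B12 cuts the MIC fourfold or more, report both values and sequence metH. Where it changes nothing, keep your usual broth for that isolate and drug. Advance the isolates that shift to macrophages even if they looked resistant in plain broth, bring the intact strain along, and require activity against it before making claims about the species.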